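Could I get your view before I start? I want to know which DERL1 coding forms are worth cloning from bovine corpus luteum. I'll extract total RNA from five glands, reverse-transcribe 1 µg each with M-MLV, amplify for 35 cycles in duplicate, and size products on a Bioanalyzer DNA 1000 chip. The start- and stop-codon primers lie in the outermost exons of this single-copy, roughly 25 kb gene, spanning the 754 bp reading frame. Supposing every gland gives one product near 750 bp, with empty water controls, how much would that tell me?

Your primers bracket the whole reading frame, so any transcript carrying both sites can report changes in the exons between them. A skipped exon would give a shorter product, which generally amplifies at least as well as the full-length one, so an abundant, substantially shorter form is unlikely to be missed.

I did consider genomic DNA, since water controls wouldn't reveal it. However, your primer sites lie across most of a 25 kb gene, far beyond an ordinary PCR extension. A genomic product of 750 bp would require an intronless copy, and with a single-copy gene there is little reason to suspect one.

Resolution is a more real limit. Near 750 bp, the chip needs a difference of roughly 5 to 10 percent to separate products, so a splice-site shift of a few codons or the loss of a very small exon could sit within the peak. Directly sequencing the product will address this, because a substantial second form would give mixed traces from the junction onwards. The assay also cannot see transcripts with alternative terminal exons that lack a primer site, and endpoint PCR may miss rare forms. Those would change your choice only if you wanted an exhaustive catalogue or had independent evidence of a different terminus, in which case you would use RACE.

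One product near 750 bp in all five glands would therefore be good evidence that the expected full-length reading frame is the predominant form between those start and stop codons, at the luteal stages you sampled. That is enough to make it the one to clone. Sequence the pooled product, clone it using a proofreading polymerase, and verify the insert. The result would give you no reason to hunt for a second form.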